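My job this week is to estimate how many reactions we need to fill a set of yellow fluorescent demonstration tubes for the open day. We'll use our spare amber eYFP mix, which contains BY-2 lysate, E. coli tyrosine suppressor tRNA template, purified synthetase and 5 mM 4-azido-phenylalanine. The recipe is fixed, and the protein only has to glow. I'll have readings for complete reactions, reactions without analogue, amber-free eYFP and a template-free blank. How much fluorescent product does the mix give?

These are the ingredients that give readthrough in BY-2 lysate even when no synthetase is added. That matters when someone takes analogue-dependent fluorescence as proof that the added enzyme works, because the enzyme then gets credit for signal that would have appeared anyway.

Am I making any claim about the enzyme? I'm not. I've been asked what the whole recipe delivers, and every fluorescent molecule counts toward that, whichever enzyme loaded the tRNA and whichever residue sits at the amber site. Nobody will conjugate this protein.

The planned readings are therefore enough. I'll subtract the blank from the complete reaction to get C, and from the amber-free wells to get R. Then C/R gives total suppression, which I expect to be close to one with purified synthetase in the mix.

For the tubes, I'll use C to work out how far the product can be diluted at the brightness we want. Dividing the total volume needed by the diluted volume from one reaction gives the number of reactions to set up.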